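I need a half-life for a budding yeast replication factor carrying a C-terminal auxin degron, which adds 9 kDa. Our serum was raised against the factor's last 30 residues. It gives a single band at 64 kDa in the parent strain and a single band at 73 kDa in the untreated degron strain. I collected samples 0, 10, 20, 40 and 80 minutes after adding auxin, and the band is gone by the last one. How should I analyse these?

Bands like these arise when antibody binds protein transferred from the gel, so their intensity reflects both abundance and recognition. Recognition can fail altogether when a degron is joined to the tail used as the immunogen. Your untreated strain settles that question, because its 73 kDa band matches the 64 kDa factor plus the 9 kDa tag. The serum sees your fusion, and you can analyse the series as usual.

1. Measure the 73 kDa band within the linear range, subtract background, and correct for loading.
2. Divide each value by the time-zero value to obtain the fraction remaining. Depletion is one minus that fraction.
3. Dilute untreated degron lysate to find the detection limit. Record the 80-minute sample as below that limit, and do not enter it as zero.
4. Plot the natural logarithm of the fraction remaining against time. Fit the straight portion, whose slope is −k, and calculate the half-life as ln(2) / k.

Report any initial lag separately. If too few points are measurable, sample more closely in your replicate cultures.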